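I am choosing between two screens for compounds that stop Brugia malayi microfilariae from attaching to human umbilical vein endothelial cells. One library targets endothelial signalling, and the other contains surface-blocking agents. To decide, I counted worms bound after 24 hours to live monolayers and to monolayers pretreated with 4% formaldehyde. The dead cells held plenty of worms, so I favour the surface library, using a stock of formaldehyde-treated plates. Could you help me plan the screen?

Hold the order, because your comparison cannot show whether attachment needs cell activity. Aldehyde fixation can raise adherence tenfold or more, apparently by changing the surface. Your screen could therefore find blockers of binding that live cells never show. Evidence is limited and results differ between laboratories, so check this in your own cultures.

1. Treat unfixed, confluent cells with sodium azide for two hours at 37°C, then wash five times with warm phosphate-buffered saline. Titrate to the lowest dose that inactivates them while preserving confluence. Blocking respiration normally takes millimolar levels.

2. Measure metabolic activity and coverage after washing and at 24 hours. This matters greatly, because cells that recover would falsely make activity look unnecessary. Confirm normal worm motility to check for carryover.

3. Run live, azide-treated and coated cell-free wells together in identical serum. Cell-free counts should stay low, since sticking to plastic suggests damaged worms.

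4. Add fixed wells as a separate test of surface modification. Pilot an inoculum that puts live counts above background while fixed wells remain countable, with many worms unbound.

5. For each independent experiment, calculate d = ln(azide count/live count). Across n experiments, exponentiate mean(d) ± t × SD(d)/√n, with n − 1 degrees of freedom, to obtain a 90% interval for the ratio. Set an equivalence margin beforehand and choose n for this comparison.

If the whole interval lies within the margin, ongoing endothelial metabolism is unnecessary, which favours the surface library. If binding falls while monolayers and worms remain intact, the signalling library deserves consideration. An inconclusive interval means you need more data before buying. Whichever you choose, screen on live cells.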